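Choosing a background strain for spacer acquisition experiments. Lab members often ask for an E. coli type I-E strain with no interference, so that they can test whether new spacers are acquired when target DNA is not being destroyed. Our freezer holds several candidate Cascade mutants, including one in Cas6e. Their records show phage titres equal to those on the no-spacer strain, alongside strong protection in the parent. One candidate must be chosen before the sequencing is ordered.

Qualify the strain by plasmid transformation first. Plaque assays can miss weak interference entirely, probably because successive infection cycles mask it. Leftover activity would undermine any claim that acquisition occurred without interference.

1. Prepare empty vector, a target version with the protospacer and a functional PAM, and an otherwise identical version with a first-position seed mismatch. The mismatch shows whether a reduction depends on target recognition. Use a backbone compatible with resident plasmids, since incompatibility can also cost colonies.
2. Induce the candidates, parent and no-spacer strain before making them competent, because complexes must be present when DNA enters. For lac and ara promoters, start with 1 mM each of IPTG and arabinose.
3. Give the Cas6e mutant guides that do not require processing. Otherwise, a lack of mature guides could be mistaken for a defect in interference itself.
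4. Electroporate separate aliquots with about 10 ng of each plasmid and select for it. Use at least three independent batches, since their scatter sets the cut-off.
5. Calculate colonies per microgram, then I = log10(empty efficiency / target efficiency) within each batch, which cancels competence differences. Subtract the no-spacer value to correct for plasmid preparation quality.
6. Confirm that the parent scores near 2 and that the mismatch plasmid transforms like empty vector in every strain. Without these checks, a negative result cannot be interpreted.
7. Reject any candidate with a reproducible, target-specific reduction, however small, because it still interferes. Poor complex yield does not override this, as complexes that purify badly may still work in cells.
8. Accept a candidate only if its confidence interval includes zero and excludes about 0.5, or threefold. Repeat ambiguous cases, since noisy data do not demonstrate absence.

Label the chosen stock "interference undetectable under these conditions". The threefold margin is a working choice, and the assay's advantage rests on limited evidence, so run a known weakened strain alongside when you can.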